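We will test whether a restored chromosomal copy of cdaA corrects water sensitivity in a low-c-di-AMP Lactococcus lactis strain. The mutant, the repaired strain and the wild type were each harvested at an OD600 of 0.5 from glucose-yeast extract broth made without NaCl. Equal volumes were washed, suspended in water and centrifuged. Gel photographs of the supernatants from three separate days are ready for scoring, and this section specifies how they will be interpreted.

Lysis in water reflects the medium in which cells last grew. Glucose-M17, heart infusion or added salt can stabilize a mutant enough to make it look repaired. These cells came from unsalted glucose-yeast extract broth, so that concern does not apply, and the photographs will be scored as they stand.

A reader blind to strain identity will grade genomic DNA and rRNA bands as absent, faint or strong within each gel. We will report correction if the mutant consistently releases more than the wild type while the repaired strain resembles the wild type.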